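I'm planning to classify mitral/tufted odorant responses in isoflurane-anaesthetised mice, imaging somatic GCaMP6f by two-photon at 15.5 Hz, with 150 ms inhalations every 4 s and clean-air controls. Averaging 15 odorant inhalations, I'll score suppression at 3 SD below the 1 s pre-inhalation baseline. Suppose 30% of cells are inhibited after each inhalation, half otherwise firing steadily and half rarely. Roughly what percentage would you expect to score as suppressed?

Think about what each kind of cell goes through over one 4 s cycle. A steadily firing cell admits calcium with every spike, so it reaches the inhalation with its GCaMP6f partly lit. Inhibition stops the spikes, calcium is pumped out, and fluorescence sags over a few hundred milliseconds. A rarely firing cell is already near resting calcium. It may be hyperpolarised just as strongly, but it has almost no spikes to lose, and somatic GCaMP6f reports little about subthreshold voltage.

That floor is the main problem. Averaging 15 inhalations cuts independent noise about fourfold, so the dip must still be roughly 0.8 of the single-trial SD. A cell firing at 10 to 20 Hz loses several spikes in a half-second pause and can plausibly manage that. A cell firing at 0.5 Hz loses about a quarter of a spike per inhalation, which will rarely be enough. This affects half of your inhibited cells, and clean-air controls cannot recover them.

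I also wondered whether the steady cells would still be firing when you take the next baseline. They have about 3 s to recover, which is ample for the indicator and for brief inhibition. Only suppression lasting most of the cycle would flatten the dip, so I'd expect modest losses here. Isoflurane can lower ongoing firing, but your supposed split already allows for that.

I'd expect roughly 15% of cells to score as suppressed, about half the true 30%, and perhaps nearer 10% if some pauses are brief or weak. Nearly all will be steady firers. Apply the threshold over a short response window and run the same rule on clean air to estimate chance crossings. Report the result as detectable suppression of ongoing activity, since counting inhibition in the quiet cells would need voltage recordings or raised background firing.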